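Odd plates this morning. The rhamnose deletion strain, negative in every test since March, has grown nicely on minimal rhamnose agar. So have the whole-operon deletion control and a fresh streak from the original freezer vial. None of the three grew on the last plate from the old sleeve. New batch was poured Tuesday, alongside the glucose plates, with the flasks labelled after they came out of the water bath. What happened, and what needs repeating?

Most likely the flasks were swapped on Tuesday and your rhamnose plates contain glucose. A whole-operon deletion can't revert, and the freezer streak argues against contamination of your working culture. Less likely, glucose went into both flasks, or the rhamnose stock was wrong or contaminated.

1. Set aside both of Tuesday's batches, and warn anyone who has used them.
2. Streak the parent and the operon deletion on Tuesday's "rhamnose" and "glucose" plates. If the deletion grows only on "rhamnose" while the parent grows on both, it was a swap. For a hint today, try a glucose test strip on the wet surface of an unused plate from each batch.
3. If the deletion grows on both, pour plates with the current rhamnose stock, fresh rhamnose and no sugar. Growth on only the current stock implicates that bottle, while growth without sugar points to the base or agar.
4. Remake both media with fresh sugar stocks, labelling the flasks before they go in the autoclave, and restreak all three strains alongside the parent.

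Only this test and anything else plated on Tuesday's batches need repeating, including work on the "glucose" plates, where rhamnose mutants would have falsely appeared dead. Your results since March stand, and there's no reason to rebuild the strain.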